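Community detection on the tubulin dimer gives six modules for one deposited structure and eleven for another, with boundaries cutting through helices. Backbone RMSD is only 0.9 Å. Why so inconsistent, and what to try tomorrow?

Most likely the algorithm is choosing between many almost equally good partitions. Compact proteins rarely have sharp module boundaries, so a different random seed or a few borderline contacts can change the count, even at 0.9 Å RMSD. Cuts through helices are common because the method knows nothing about secondary structure.

Tomorrow, first compare node and edge counts. The other likely cause is mismatched input, since tubulin entries differ in missing loops, ligands and partners such as stathmin. Keep only residues shared by the two alpha-beta dimers, and check for disconnected fragments, which each become a module. Use identical settings, such as C-alpha contacts within 8 Å.

Then run Leiden with 100 seeds per structure and compare partitions using the adjusted Rand index. If runs on one structure disagree as much as runs between structures, six versus eleven is noise. Build a consensus from how often residue pairs group together, and scan the resolution parameter from about 0.3 to 1.5 for a stable range.

If a difference persists, try cutoffs of 7 and 9 Å or smooth distance weights, and check nucleotide state, bound drugs and structure quality before interpreting it. Should nothing stabilise, use each subunit's established nucleotide-binding, intermediate and C-terminal domains as fixed modules and compare the contacts between them.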